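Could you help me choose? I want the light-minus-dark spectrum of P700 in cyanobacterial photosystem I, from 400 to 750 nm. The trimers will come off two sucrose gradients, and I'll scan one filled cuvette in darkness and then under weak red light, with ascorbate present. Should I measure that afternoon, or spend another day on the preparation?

Measure that afternoon. You are subtracting spectra of purified material, and whatever travels with a complex gets recorded as though built in. That spoils comparisons between mutant and wild-type photosystem I, where two gradients can leave different amounts of loose carotenoid, producing a false pigment change at 350–520 nm.

But that error requires the amount to differ between the spectra. Both of yours come from the same liquid in the same cuvette, so any stray carotenoid appears equally in each and cancels. Use the second-gradient band as it is. Record the dark spectrum, illuminate without moving the cuvette, record again, and subtract dark from light.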